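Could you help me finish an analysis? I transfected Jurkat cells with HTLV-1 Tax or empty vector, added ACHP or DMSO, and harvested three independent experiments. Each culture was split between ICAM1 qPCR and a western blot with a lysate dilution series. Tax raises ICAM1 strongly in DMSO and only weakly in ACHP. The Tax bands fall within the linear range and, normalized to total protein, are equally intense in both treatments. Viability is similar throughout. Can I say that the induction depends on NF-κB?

Most people would start by comparing fold induction with and without the drug, and for your experiment that is the right analysis.

It goes wrong when blocking NF-κB also depletes Tax. In T cells the pathway can keep Tax protein stable, so a target may fall just because its inducer has gone, even with steady Tax mRNA. Dominant-negative IκBα and NF-κB-defective Tax mutants carry the same risk. Laboratories differ on this effect, which is why it needs checking in one's own cultures. Your blot covers the very harvests used for RNA and shows equal Tax, so you have no need for a plasmid titration.

Proceed as follows.

1. Confirm that your reference transcript is steady across conditions, then subtract its Ct from the ICAM1 Ct to get ΔCt for each sample.
2. Within each treatment, subtract the empty-vector ΔCt from the Tax ΔCt. Provided amplification is close to fully efficient, fold induction is 2^(−ΔΔCt). Pairing ACHP with its own empty-vector control accounts for drug effects on basal expression.
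3. For each experiment, calculate the fraction of induction retained as (fold induction in ACHP − 1) / (fold induction in DMSO − 1).
4. Compare the treatments using ΔΔCt values paired by experiment, and show all three pairs with a confidence interval for the difference.
5. Put the Tax quantification and viability data beside the qPCR panel, and keep collecting both if you change the dose or timing.

If the reduction is consistent, write that ACHP reduced ICAM1 induction at unchanged Tax protein levels, supporting a role for NF-κB signaling downstream of Tax. The ordinary caution about the specificity of a single inhibitor still applies.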